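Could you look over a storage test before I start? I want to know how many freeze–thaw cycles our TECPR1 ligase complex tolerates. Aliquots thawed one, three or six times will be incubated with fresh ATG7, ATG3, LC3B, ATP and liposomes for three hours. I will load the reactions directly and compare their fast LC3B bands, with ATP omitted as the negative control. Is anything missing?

You are letting one gel position stand for one molecule, in a mixture that makes several related forms. Anything else arriving there becomes apparent product, and matters most when real product is low. Analysts meet this when unwashed glass vials add a chromatographic peak nearly on top of arginine's, making dilute samples read far too high.

Your extra signal would come from the fresh ATG7, which works regardless of how the ligase has been stored. A damaged aliquot could still give a convincing band, and you would approve too many thaws.

The species responsible is AMPylated LC3B. ATG7 makes it using ATP, it stays soluble, and it can co-migrate with lipidated LC3B-II. Your negative control prevents both from forming, so add a reaction without ATG3, which preserves only the intermediate. Then centrifuge every tube at about 180,000 × g for 30 minutes, before detergent touches it. Take off all the supernatant, adjust it and the pellet to matching volumes, and load equal portions. For each aliquot, calculate 100 times the fast pellet band divided by all LC3B bands in both fractions, keeping the fast supernatant band in the denominator only.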